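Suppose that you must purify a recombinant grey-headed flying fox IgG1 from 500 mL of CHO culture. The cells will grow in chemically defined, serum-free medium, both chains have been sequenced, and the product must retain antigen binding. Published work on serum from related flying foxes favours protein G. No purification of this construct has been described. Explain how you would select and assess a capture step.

Contamination with calf antibodies, the customary concern, is excluded by the medium. What needs examining is the use of an aggregate property to predict that of a single molecular species. An aggregate is weighted towards whatever is plentiful, so it can point away from an option that suits one component well.

Serum antibody is such an aggregate, while the construct carries one kind of Fc. In the black flying fox, recombinant IgG1 purifies on both protein A and protein G despite the preference of flying fox serum, possibly because serum includes other subclasses. That gives reason to suspect that protein A would be wrongly excluded here too, but does not establish binding in a second species.

The choice should therefore rest on the construct's own Fc. Align it with human IgG1 and inspect the residues that contact each protein at the CH2–CH3 junction. If the protein A footprint is largely conserved, a few substitutions should not deter a small trial. Apply clarified supernatant below capacity, wash at pH 7.4, elute at pH 3.0 and neutralise promptly. Successful capture should deplete heavy chain from the flow-through and give eluate bands near 50 and 25 kDa on a reducing gel. Confirm antigen binding before scaling up, and move to protein G if substantial intact antibody passes through.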